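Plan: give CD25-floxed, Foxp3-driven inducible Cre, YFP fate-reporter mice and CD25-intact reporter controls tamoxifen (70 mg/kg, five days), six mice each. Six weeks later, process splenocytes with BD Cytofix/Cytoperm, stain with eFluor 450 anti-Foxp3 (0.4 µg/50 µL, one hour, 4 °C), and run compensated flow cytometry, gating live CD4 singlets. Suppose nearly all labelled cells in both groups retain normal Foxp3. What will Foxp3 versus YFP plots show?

A wrong conclusion here would be that many labelled cells had lost Foxp3, despite good compensation, clean viability gating and bright YFP. Working backwards leads to permeabilisation. Cytofix/Cytoperm uses formaldehyde and saponin and is designed for cytoplasmic antigens. It retains soluble YFP well but gives antibodies poor access to cross-linked nuclear Foxp3. Unstained and fluorescence-minus-one controls define background without showing whether true positives clear it.

To mislead, the Foxp3 signal need only fall enough for its lower tail to overlap the negatives. That is likely with this buffer and a modestly bright dye such as eFluor 450. Generous antibody and an hour's incubation may help, but will not reliably overcome restricted access. CD25-intact mice will share the artefact, which could be mistaken for baseline Treg instability, and any slight dimming in floxed cells would be magnified at the gate.

The plots will most likely show a distinct YFP-positive population with weak Foxp3 staining that smears into the negative region. Both groups will therefore contain a substantial, spurious YFP-positive, Foxp3-negative fraction, whose size cannot be predicted exactly. Live YFP-positive cells should instead be sorted and then stained with a transcription-factor buffer. Alternatively, brief formaldehyde prefixation before that buffer can preserve YFP, once validated on control splenocytes.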